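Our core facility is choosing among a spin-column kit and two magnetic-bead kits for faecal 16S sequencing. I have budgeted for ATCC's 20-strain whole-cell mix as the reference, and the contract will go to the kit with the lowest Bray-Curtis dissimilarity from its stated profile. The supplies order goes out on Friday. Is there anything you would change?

Put another supplier's whole-cell mock on Friday's order. With ATCC's product, Bacillus can take about a third of reads instead of roughly 6%, even with good kits, and that would dominate your score.

Run both mocks through every kit at least twice. Compare genus shares with cell fractions weighted by 16S copy number and rescaled to total one. Should all kits badly skew one mock alike while recovering the other, document it and score only the other. Suspect a kit that fails both while its rivals pass. Evidence across lots is sparse, so verify any excess by qPCR.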